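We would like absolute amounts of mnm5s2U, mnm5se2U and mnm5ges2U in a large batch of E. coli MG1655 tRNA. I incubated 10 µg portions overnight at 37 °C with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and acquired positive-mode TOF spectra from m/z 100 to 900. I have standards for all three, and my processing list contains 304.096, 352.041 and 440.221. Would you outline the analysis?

Your list needs six more ions. Taking your targets in order, the crucial additions are about 458.1, 506.0 and 594.2. These represent unidentified +154 Da products that this digestion can release. Also enter 610.121, 658.066 and 746.247 for dinucleotides with uridine. Overnight treatment shrinks those, but apparently creates +154 products in doing so, leaving your present list liable to undercount.

Start the +154 searches at ±0.2 without retention limits, then refine them. Accept only signals with matching isotopes and modified-base fragments that an RNA-free enzyme control lacks.

For each modification, add its three forms after dividing each area by the corresponding response factor. Your standards cover only free nucleosides, so equal-response totals must be called semiquantitative.

Because these products are poorly characterized, use further portions to check that totals stay level as enzyme and time vary. If possible, measure recovery from a quantified modified oligonucleotide, as free spikes miss cleavage losses.

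Use your curves directly wherever the extras are insignificant. Where they are sizable and uncalibrated, give "at least" values or validate another digest.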